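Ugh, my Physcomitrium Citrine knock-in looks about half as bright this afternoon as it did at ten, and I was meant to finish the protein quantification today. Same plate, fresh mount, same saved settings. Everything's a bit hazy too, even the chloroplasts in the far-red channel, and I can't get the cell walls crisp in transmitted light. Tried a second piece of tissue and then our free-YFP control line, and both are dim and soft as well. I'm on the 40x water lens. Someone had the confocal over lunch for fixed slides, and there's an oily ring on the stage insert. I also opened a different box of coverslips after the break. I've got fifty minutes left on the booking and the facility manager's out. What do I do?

You've most likely got oil on the water lens from the lunchtime session. A dim control and hazy transmitted light point to the optics, so your knock-in is probably fine, and cleaning should take about ten minutes.

1. Remove your slide and wipe the stage insert with ethanol so it can't spread more oil. Set aside this afternoon's mounts, since their coverslips are probably oily too.
2. Blot the objective with lens tissue. Wipe once, gently, with fresh lens tissue moistened with the facility's lens cleaner or absolute ethanol. Repeat three or four times with a new piece each time, then finish with distilled water.
3. Check the correction collar, if there is one, in case it was moved. Read the new coverslip box too: you want No. 1.5, with the collar near 0.17 mm. Wrong thickness is the next likeliest cause.
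4. Make a fresh mount, using this morning's box if possible and checking that two coverslips aren't stuck together. Use fresh immersion water.
5. Look at the cell walls, then compare chloroplast brightness with this morning's images at a similar depth. If both are back, carry on with the saved settings, taking essential samples first and a control at each end.

If it's still soft, clean once more and adjust the collar for the brightest, sharpest image. Then try a dry objective. A crisp image there puts the fault in the 40x, so leave further cleaning to the manager. If both are soft, look for a DIC prism or other slider left in the light path.

If it isn't fixed within twenty minutes, rebook. Turning up the laser or applying a correction factor won't make blurred measurements comparable, though a complete set with its own controls on another objective could give you relative values today. Keep this morning's data, exclude the hazy images, and send the manager a photo of the oily ring, ideally taken before you wipe it.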